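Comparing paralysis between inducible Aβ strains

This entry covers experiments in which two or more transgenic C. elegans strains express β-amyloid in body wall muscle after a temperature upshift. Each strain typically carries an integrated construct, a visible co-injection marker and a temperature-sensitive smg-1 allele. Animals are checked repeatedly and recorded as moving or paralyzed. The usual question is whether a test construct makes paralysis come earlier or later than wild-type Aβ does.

1. Choose a wild-type Aβ reference with the same marker and smg-1 background as each test strain. No amount of replication makes up for skipping this. One might expect rol-6(su1006) to hasten paralysis, but Rollers paralyze later than Pmtl-2::GFP strains with the same construct. Using whichever control is handy can therefore create apparent protection in a Roller or conceal real protection in a GFP strain. The reference must express Aβ, since the marker alone tells you nothing about the timing of Aβ paralysis.
2. Establish a scoring window for each marker in a pilot. Transfer synchronized third-stage larvae from 16°C to 25°C, wait 12 to 18 hours, and then count every two hours. Use the shorter wait for GFP animals so that you catch their onset.
3. Perform at least three runs, each with three populations and more than 100 worms in total per genotype, to show how much timing varies.
4. Graph the fraction still moving and find the time to 50% paralysis, T50. The effect is T50(test) minus T50(matched reference). Subtract within a run so that both strains share the same conditions.
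5. If both markers are in use, measure T50(Roller) minus T50(GFP) for one construct. It should be positive, but it cannot correct other strains. Evidence is limited to a few integrants from one laboratory, and copy number or insertion site could play a part. The delay need not reflect healthier muscle.
6. Check expression by immunoblot about 24 hours after upshift, since less Aβ can also resemble protection. Total the monomer and oligomer signal in each lane and normalize to loading.
7. Confirm key findings, where possible, in an independent pair bearing the other marker. The direction should hold.

Treatments compared within one strain are already matched. Do not assume that the Roller delay applies to other markers, constitutive or neuronal expression, or thrashing assays.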